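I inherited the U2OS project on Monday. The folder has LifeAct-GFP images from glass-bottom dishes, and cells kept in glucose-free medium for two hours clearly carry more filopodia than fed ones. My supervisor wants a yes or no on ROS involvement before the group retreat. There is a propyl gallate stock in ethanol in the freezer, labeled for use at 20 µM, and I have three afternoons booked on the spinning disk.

My first instinct is to add the stock and look for fewer filopodia, but what does it produce? Propyl gallate can act like superoxide dismutase, converting superoxide to H₂O₂. If extracellular H₂O₂ is the signal, I would be supplying more. I should expect higher counts in starved cells, and answering "no" on that basis would be wrong.

I need to remove the peroxide itself. Each afternoon I'll run these two-hour treatments with matched ethanol:

- I'll starve cells with and without 60 µg/mL catalase, which matters most.
- I'll keep cells fed with and without 0.2 mM H₂O₂.
- I'll add propyl gallate to fed, starved, and catalase-treated starved cells.
- I'll restore glucose to one starved dish, since serum is missing too.

Keeping length separate, I'll calculate (starved − starved with catalase) / (starved − fed) from each day's mean counts. Substantial inhibition plus induction by peroxide supports "yes," especially if catalase also erases the propyl gallate increase. The dismutase explanation is only inferred, so my slide will say "probably."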